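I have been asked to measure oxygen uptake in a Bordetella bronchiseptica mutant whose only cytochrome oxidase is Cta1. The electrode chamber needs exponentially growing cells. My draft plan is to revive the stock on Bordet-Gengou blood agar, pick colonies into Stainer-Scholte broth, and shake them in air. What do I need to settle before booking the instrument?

My plan is one plate short. This mutant can fail to start in broth when it comes directly off blood agar, which would leave me nothing to measure. It does grow after passage on Stainer-Scholte agar, and then multiplies about as fast as wild type.

I will give the blood plate at least 72 hours at 37°C, restreak on Stainer-Scholte agar, and incubate at the same temperature until colonies can be picked. Those colonies will seed the supplemented broth. I will book the electrode once that second plate is growing.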